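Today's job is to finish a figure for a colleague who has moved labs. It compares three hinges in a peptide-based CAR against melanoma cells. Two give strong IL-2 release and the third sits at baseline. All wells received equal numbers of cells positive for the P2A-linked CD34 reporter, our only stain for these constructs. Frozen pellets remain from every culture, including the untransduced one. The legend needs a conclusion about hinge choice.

I can't write that conclusion yet. A silent culture with good CD34 might simply lack CAR protein, because sharing a transcript doesn't make two proteins accumulate together.

The pellets let me check. I'll probe equal reduced lysates for intracellular CD3ζ and find the CAR above the endogenous 16 kDa band, using the untransduced lane for reference. I'll correct for loading and reporter-positive fraction. Comparable expression would leave a hinge effect plausible, with surface display still untested. A weak third band means my legend must say "confounded," and that construct needs sequencing and a reporter-free repeat.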